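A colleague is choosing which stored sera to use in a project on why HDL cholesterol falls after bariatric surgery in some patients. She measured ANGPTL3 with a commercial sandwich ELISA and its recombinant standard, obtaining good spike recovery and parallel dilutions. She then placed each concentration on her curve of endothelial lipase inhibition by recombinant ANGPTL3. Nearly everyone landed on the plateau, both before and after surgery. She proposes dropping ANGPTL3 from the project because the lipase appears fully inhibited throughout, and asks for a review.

Keep ANGPTL3 in the project, because the plateau may be an artefact. Her recombinant protein is mostly inhibitory trimer, whereas most serum ANGPTL3 appears to be full-length monomer that cannot inhibit endothelial lipase. A two-epitope kit counts both, so expect it to overstate trimers more than twofold. Recovery and parallelism cannot reveal this.

She should remeasure fasting sera using one N-terminal monoclonal, biotinylated for capture and separately labelled for detection. A captured monomer has no epitope left to give signal. The standard should be wild-type protein confirmed as trimer by blue native PAGE.

Before running patients, she should separate pooled serum on Superdex 200 and look for one early trimer peak. A wild-type spike should raise it, while the monomeric L124A mutant should raise only the later peak in her original kit. She should also test purified ANGPTL3/8 and correct for cross-reaction.

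She can then relate HDL change to trimers, reporting total protein and the ratio alongside. Monomer inactivity is inferred from mutants, and even trimer concentrations cannot establish percentage inhibition in patients.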